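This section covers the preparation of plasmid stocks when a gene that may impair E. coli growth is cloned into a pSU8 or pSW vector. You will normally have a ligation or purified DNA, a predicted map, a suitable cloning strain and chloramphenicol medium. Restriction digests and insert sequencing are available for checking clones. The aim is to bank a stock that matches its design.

A clone passed on its insert sequence alone may be 1.3 kb larger than its map. With a burdensome insert, routine chloramphenicol doses of 25 to 40 µg/ml can select for host IS10 inserted just upstream of cat. The element probably raises resistance through its outward-facing promoters, and it leaves the insert untouched.

1. **Select at about 10 µg/ml from transformation onwards, in both plates and broth.** This is the main precaution, because stronger selection favours the enlarged plasmid. Confirm that the untransformed host is suppressed, and increase the dose only as required.
2. Keep passages few and retain the starting DNA. Passage lets altered plasmids spread, and the original provides a reference.
3. Consider a verified IS10-free host. Tn10 strains contain the element, and it has been reported in DH5α, DH10B and JM109, so a genotype cannot exclude it.
4. Separate backbone from insert with enzymes that do not cut IS10, and size both. An unchanged insert with 1.3 kb of extra backbone is the signature, and two backbone bands indicate a mixture. Sizing the insert also checks for deletions.
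5. Amplify across the cat promoter and sequence, because size alone does not identify the addition. Look for IS10 flanked by a 9 bp duplication about 50 bp before the start codon.
6. Settle the dose for your construct, since the evidence is limited. Passage at 10 and 40 µg/ml with daily 1:1000 dilutions for six days, comparing daily minipreps with the starting DNA and a stable control plasmid.
7. Replace affected stocks from an unaffected clone at the low dose, because reducing the drug will not undo an insertion.

Check every variant, as one substitution can change susceptibility. Many constructs are unaffected, and applying this beyond mutant ATPases and paired transfer origins is an extrapolation. Other cat cassettes and antibiotics are untested.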